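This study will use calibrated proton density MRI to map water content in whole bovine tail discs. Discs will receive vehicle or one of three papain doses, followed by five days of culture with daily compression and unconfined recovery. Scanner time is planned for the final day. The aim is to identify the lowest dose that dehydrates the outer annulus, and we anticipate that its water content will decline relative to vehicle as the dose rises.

A difference between cultured groups reflects changes in both of them. By wet and dry weighing, vehicle-injected bovine outer annulus can become wetter than fresh tissue while papain-treated annulus stays near fresh. Final-day images could therefore suggest dehydration at a dose that leaves hydration at its starting level. Results differ between laboratories, and our doses and instrument introduce further differences, so we will check our controls and add a day 0 session.

1. A pilot of about five animals will compare fresh and vehicle-cultured outer annulus. Its estimates will determine the main sample size.

2. Discs from each animal will be randomized among day 0, vehicle and the three doses, with uniform washing. Day 0 discs will be scanned and sampled at the outset, without injection or compression.

3. Cultured discs will be scanned after overnight recovery, using the same settings, temperature and calibration standards. The outer annulus, inner annulus and nucleus will be segmented separately.

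4. Directly after scanning, about 50 mg of each region will be weighed and lyophilized to constant mass. Water content, calculated as 100 × (wet − dry)/wet, will serve to check the maps.

5. A model for each region, with animal as a random effect, will contrast vehicle with day 0 and every dose with both. Confidence intervals will be adjusted for multiplicity. Equivalence will require an interval wholly within a margin fixed before scanning.

6. Glycosaminoglycan in tissue and medium will establish digestion. Equivalence to fresh hydration will not be taken to mean that a dose left the tissue unaffected.

Contrasts with vehicle will be reported as treatment effects within culture. The lowest dehydrating dose will be the lowest whose outer annulus interval against day 0 lies entirely below zero, and no dose will qualify on the vehicle contrast alone.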